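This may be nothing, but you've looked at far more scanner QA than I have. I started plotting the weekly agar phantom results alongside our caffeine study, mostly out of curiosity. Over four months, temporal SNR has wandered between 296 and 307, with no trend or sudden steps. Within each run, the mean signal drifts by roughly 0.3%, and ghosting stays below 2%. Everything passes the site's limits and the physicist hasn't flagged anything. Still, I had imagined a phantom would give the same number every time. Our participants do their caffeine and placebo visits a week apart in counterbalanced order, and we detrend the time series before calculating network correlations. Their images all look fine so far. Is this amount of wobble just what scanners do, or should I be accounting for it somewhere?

That's just what scanners do, and you don't need to account for it. A temporal SNR of 296 to 307 is within about 2% of the midpoint, which is very steady over four months. Even a phantom varies with positioning, temperature and shimming, and temporal SNR is itself estimated from a finite, noisy run. Drift of 0.3% is ordinary as the hardware warms up, and ghosting below 2% is fine.

Your study is also well protected:

- Detrending removes the slow drift before you calculate correlations.
- Counterbalancing keeps small weekly differences from systematically favouring caffeine or placebo.
- Fluctuations from breathing, heartbeat and head movement in people are much larger than this wobble.

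I wouldn't add the phantom values as a covariate. Keep the plot going, note the dates of any servicing or software upgrades, and talk to the physicist if you see a sudden step, a sustained trend or a value outside the site's limits. For the paper, one sentence saying that weekly phantom QA stayed within limits is enough.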